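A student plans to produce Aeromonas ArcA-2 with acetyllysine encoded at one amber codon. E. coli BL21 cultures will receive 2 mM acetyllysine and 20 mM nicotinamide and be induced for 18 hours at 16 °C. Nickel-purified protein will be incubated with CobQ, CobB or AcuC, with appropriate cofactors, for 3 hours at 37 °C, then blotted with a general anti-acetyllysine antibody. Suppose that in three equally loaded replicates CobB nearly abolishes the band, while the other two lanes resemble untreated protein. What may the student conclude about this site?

If the conclusion proved wrong despite equal loading and a good untreated band, the likeliest hidden cause would be that the antibody was reporting other lysines. E. coli acetylates proteins itself, and nicotinamide preserves those marks by inhibiting its CobB. However, the encoded site should be acetylated in most full-length molecules, whereas background sites usually have low occupancy. Moreover, the band nearly disappears, so any appreciable contribution from the encoded site must have been removed too. A false positive would require the antibody to miss that site almost entirely while detecting the background well. That is possible but unlikely, and blotting wild-type ArcA-2 grown identically, or identifying the site by mass spectrometry, would check it.

The unchanged lanes have a different blind spot, because an inactive enzyme looks exactly like one that rejects the site. Supplying cofactors does not establish activity. This has no bearing on the CobB result, but it limits what can be said about the other two unless the same preparations work on another substrate. Nicotinamide carryover is no concern, since purification removes it and CobB, the enzyme it inhibits, evidently worked.

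The student may reasonably conclude that CobB deacetylates this site in purified ArcA-2, while CobQ and AcuC show no detectable activity on it under these conditions. That identifies the site as a CobB substrate in vitro, without establishing that CobB alone regulates it in Aeromonas.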